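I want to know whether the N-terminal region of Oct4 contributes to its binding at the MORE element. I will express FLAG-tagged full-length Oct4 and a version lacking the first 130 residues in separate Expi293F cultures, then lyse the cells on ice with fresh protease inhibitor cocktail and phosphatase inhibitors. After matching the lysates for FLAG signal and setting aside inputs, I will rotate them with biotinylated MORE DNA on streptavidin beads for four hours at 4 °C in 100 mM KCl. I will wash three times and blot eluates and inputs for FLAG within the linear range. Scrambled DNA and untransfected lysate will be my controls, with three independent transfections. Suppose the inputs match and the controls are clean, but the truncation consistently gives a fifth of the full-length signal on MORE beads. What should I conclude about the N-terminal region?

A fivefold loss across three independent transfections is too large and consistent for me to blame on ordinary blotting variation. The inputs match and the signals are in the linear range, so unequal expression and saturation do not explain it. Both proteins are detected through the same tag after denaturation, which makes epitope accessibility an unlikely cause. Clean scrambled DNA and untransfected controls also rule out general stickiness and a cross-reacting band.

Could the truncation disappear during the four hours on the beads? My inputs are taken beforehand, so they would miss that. So would my controls, since neither tracks how much tagged protein remains. I am relying on the cold and the cocktail, but standard cocktails inhibit the proteasome poorly, and four hours gives even slow proteolysis time to add up. Nor can I assume that the two constructs are equally vulnerable, because a large deletion can uncover a degradation signal or leave a loose end for a protease to engage. Selective loss is a real risk, and it would look exactly like reproducibly weaker binding.

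For now I will draw no conclusion about what the N-terminal region does at MORE. I will run the comparison again with MG-132 added to all lysates, controls included, and kept present throughout binding. To see whether that protection is enough, I will compare FLAG signal in samples of the complete bead suspension taken before and after rotation. If both constructs remain near their starting levels, their eluates can fairly be compared. If the truncation still dwindles, I will shorten the incubation until it survives before reading anything into its recovery.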